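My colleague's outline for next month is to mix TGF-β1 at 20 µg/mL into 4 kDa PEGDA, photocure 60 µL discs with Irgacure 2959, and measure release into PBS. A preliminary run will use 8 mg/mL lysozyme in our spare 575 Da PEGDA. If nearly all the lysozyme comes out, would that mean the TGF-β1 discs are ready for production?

It would not. Expect under 2% detectable TGF-β1 release even with complete lysozyme recovery, probably partly owing to radical damage. Please pilot TGF-β1 itself at 20 µg/mL, including an activity assay. Check curing losses in solutions given light, initiator, both or neither, and handling losses with a dilute spike. If cure or gel is implicated, first try soaking TGF-β1 into cured, washed blanks, comparing them with cured-in discs in the same medium. Approve production only for a route that releases enough active cytokine.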